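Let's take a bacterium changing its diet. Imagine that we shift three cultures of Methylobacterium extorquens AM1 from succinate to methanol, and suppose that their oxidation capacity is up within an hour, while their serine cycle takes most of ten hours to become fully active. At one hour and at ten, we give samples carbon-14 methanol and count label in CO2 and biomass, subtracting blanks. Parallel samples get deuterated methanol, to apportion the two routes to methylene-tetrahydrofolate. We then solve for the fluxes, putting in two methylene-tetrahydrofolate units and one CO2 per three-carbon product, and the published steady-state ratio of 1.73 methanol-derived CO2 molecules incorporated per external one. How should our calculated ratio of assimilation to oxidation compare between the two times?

I'll start with where the label goes. At one hour, the cells can oxidize methanol quickly but have little capacity to assimilate it, so most of the counted carbon-14 should be in CO2. At ten hours, the serine cycle can draw off much more into biomass. The question is whether the calculation preserves that difference.

The borrowed 1.73 gives me pause, because the mixture of internal and external CO2 could change during a transition. It means that about 63% of the fixed CO2 comes from methanol, so each three-carbon product contains 2.63 labelled carbons. Whatever the true mixture, that number must lie between two and three, because the two methylene units supply most of the label. The true assimilation flux could therefore be only about 32% above or 12% below my estimate. The corresponding correction to oxidation, for labelled CO2 that was refixed, is small when assimilation is low. Even opposite extremes at the two times would distort the comparison by only about one and a half times, and realistic shifts would do less. That is unlikely to hide the difference between a barely induced and a fully active serine cycle.

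I also wonder about the deuterium split, since deuterated NADPH can make carbon that travelled through formate look as though it condensed directly. That could seriously misassign the two routes, and I would be cautious about their individual fluxes. However, both deliver the same methylene-tetrahydrofolate, so total assimilation and net oxidation to CO2 remain fixed by the carbon-14 counts and the stoichiometry.

I expect the calculated ratio of assimilation to oxidation to be low at one hour and clearly higher at ten, probably by severalfold. The cells initially burn most of the methanol they consume, then approach the balance typical of methanol growth as the serine cycle catches up.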